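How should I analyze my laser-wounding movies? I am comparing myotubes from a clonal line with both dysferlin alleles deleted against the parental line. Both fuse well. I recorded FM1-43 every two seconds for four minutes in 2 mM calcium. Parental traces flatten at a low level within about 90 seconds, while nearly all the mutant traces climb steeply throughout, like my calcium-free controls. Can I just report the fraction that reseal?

Yes, the standard dye analysis suits these data. Subtract background, normalize consistently, and set your boundaries from parental cells with and without calcium. Call low plateaus repaired and large continuing rises unrepaired. Divide repaired cells by all wounded cells for each independent experiment, compare the lines using experiments as replicates, and show the curves. A rescue or a second clone would help tie the defect to dysferlin.

Short recordings become troublesome after partial knockdown, when about half can be unclassifiable, probably because cells retain different amounts of protein. In that situation it helps to map cells on a gridded dish and count those missing an hour after wounding. With annexin shRNAs, transduction may also have to wait until differentiation is under way so that the cells fuse. Success with that approach differs among labs, so anyone adopting it should check that clear dye failures predict loss.

Your clone has both alleles deleted, leaving no residual dysferlin to vary, and your traces separate cleanly. Go ahead with the movies you have.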